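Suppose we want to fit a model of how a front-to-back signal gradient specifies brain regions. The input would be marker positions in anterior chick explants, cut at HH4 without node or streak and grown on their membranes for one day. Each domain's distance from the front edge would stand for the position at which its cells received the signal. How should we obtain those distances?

A hasty fit could return a backwards gradient. Final position equals starting position plus movement, so distances reflect patterning only if regions keep their order. The cut leaves a midline slot, and the neural plate halves can collide and fold into it, carrying forebrain behind hindbrain. My hunch is that spare room encourages this too. Preserving order therefore means removing the gap: push its edges together and burn a tight ring of membrane spots around the explant at 250°C. That works for a day at HH4. Record the original axis and fit only healed explants.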